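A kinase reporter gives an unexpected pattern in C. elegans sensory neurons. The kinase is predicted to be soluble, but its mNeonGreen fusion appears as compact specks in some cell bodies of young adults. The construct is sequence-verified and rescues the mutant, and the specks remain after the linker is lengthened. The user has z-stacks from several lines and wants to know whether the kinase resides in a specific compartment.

One possible cause is the fluorophore. Even unfused, mNeonGreen can collect into poorly mobile foci in neuronal somata, despite its monomeric behaviour in vitro. Rescue does not exclude this, because a soluble pool may supply the activity.

Do not rely on reducing the dose or changing the tagged terminus. The foci are most obvious in multicopy lines but also occur with one copy. Instead, take these steps.

1. Image mNeonGreen alone under the same promoter, at matching expression, in the same neurons at the same age. Compare speck size and frequency in unsaturated stacks.

2. Replace the tag with mEYFP, which stays evenly distributed even at high levels. Verify A206K, because ordinary EYFP makes some foci, and avoid mCherry, which also aggregates. Compare the fusions at similar expression, ideally as single copies or knock-ins.

3. Test surviving specks with an antibody or compartment markers, including one for lysosomes.

Accept specks that survive replacement, are absent from the tag-only line and match a marker. Otherwise, report possible tag aggregates. Supporting evidence is limited to unfused tags in young adult head neurons, so do not assume every speck is false.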